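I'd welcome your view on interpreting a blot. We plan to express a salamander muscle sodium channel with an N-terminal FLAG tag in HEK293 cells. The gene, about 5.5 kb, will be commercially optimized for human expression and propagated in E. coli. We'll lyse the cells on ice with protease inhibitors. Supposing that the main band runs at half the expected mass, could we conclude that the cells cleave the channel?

You would be crediting the final cells with a change that could arise earlier, while the DNA is being multiplied. If a sequence is costly to its temporary host, shortened versions can spread through the culture. Software that improves expression elsewhere gives no assurance against this.

Poison frog NaV1.4 rearranges in bacteria even after such optimization, probably for that reason. Many sodium channel genes propagate well, so for your salamander this is only a suspicion. But a deletion downstream of the tag could produce a short tagged protein, and you would report cleavage that never occurred.

Digest and fully sequence the very preparation you transfect, and check it again after regrowth. Uniformly intact DNA would leave cleavage worth pursuing. If it is altered, screen extra colonies in a strain for unstable DNA at 30 °C, though that may not suffice. Should independent clones keep rearranging, try what works for the frog: resynthesize the same protein's gene with the lowest practical nucleotide identity to the original. Break ties between codons by moving away from the failed version, remove new repeats and promoter-like motifs, and decline automatic optimization.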